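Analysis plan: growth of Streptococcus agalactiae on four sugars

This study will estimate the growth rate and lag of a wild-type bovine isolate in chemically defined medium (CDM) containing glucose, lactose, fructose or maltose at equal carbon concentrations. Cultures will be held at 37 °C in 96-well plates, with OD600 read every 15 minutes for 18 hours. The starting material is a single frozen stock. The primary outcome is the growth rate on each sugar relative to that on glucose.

All precultures will be grown in Todd Hewitt (TH), with transfer to CDM as late as possible. One to three CDM overnights can enrich mutants of *fabT*, which encodes the fatty acid synthesis repressor. Conventional adaptation could therefore inflate our rates and leave replicates genetically different.

**Inoculum.** Four colonies from TH agar will each receive one TH overnight, followed by regrowth in fresh TH to an OD600 near 0.4. We will freeze a reference pellet from each, wash the remainder twice in sugar-free CDM, and start the wells near 0.05. Wells without sugar will measure background growth.

**Estimation.** After discarding the first one or two doublings, we will fit the linear region of ln(OD) against time. Lag will be a separate outcome. If no steady slope emerges, we will repeat the run with a same-day CDM step of two or three doublings. Total exposure will be reported as log2(final OD/starting OD), summed across CDM steps.

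**Genotype.** Because selection can continue in the wells, we will amplify and Sanger sequence *fabT* from each inoculum and from endpoint populations in every condition, without picking colonies. We will inspect for double peaks and for the overlapping traces that follow frameshifts. The mutant fraction will be estimated as mutant peak height divided by the combined mutant and wild-type heights. Individual variants below about 15–20% may go undetected.

**Anomalies.** Cultures that grow late, diverge from their replicates or improve with passage will be regrown in TH and retested. Physiological adjustment should reset, whereas a mutation should persist. Any unavoidable extended CDM culture will include parallel wild-type controls, with their genomes also sequenced.

**Limits.** The evidence is confined to one strain background in a low-potassium glucose CDM. Effects on sugar comparisons are unknown, and lipid supplementation is untested. We will permit CDM preculture only if triplicates sequenced after one and three passages in both media remain wild type.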